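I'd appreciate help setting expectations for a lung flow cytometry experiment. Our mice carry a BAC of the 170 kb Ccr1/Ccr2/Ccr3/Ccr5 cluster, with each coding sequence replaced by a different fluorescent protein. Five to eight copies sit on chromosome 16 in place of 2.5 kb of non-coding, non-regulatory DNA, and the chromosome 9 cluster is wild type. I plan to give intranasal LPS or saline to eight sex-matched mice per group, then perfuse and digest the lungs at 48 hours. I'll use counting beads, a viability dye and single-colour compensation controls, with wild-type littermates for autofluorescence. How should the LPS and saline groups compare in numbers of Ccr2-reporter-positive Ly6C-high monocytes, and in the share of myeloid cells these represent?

Expect clearly more Ccr2-reporter-positive Ly6C-high monocytes per lung after LPS, with a severalfold rise as a rough guide. Their share of myeloid cells will probably increase too, but less than their number, and it could stay flat or fall if your dose produces a very large neutrophil influx.

LPS induces CCL2 and CCL7, which draw these monocytes out of the marrow and support their accumulation in the lung, and recruitment is well under way by 48 hours. Most Ly6C-high monocytes should be reporter-positive in both groups, so the main change will be in how many are present. Neutrophils are also still abundant at that time and enlarge the myeloid denominator, which makes the bead-based counts your clearest measure of recruitment.

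Could five to eight copies of the cluster distort that recruitment? They would have to change receptor levels, soak up chemokines or disrupt a relevant gene. Here the copies encode fluorescent proteins in place of the receptors, so they add no signalling or ligand binding. The native chromosome 9 genes are intact, and the insertion replaces no coding or regulatory sequence. Both groups also carry the same transgene. The mice should therefore recruit monocytes essentially as wild-type animals do, with the extra copies mainly giving you a brighter signal.

Eight mice per group should comfortably resolve a severalfold difference in numbers, even with the usual variation in intranasal delivery.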